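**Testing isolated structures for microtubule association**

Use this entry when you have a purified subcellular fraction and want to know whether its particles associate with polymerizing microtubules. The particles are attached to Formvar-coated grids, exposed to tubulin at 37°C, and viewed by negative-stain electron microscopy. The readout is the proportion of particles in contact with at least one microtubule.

Most people first try blocking on ice and then warming the grid on tubulin. This can leave the film itself able to bind microtubules, inflating the contact count. Step 5 is the main safeguard, and older experiments that lacked it should be repeated.

1. Adsorb the sample for 10–15 minutes, working on ice to preserve it.
2. Cover free film with 10% normal goat serum in 20 mM Tris-buffered saline (pH 7.5) for 10 minutes on ice. Include 1:100 protease inhibitor cocktail to limit degradation.
3. Complete the cold block with 3 minutes in 5% bovine serum albumin in the same saline.
4. Exchange into assembly conditions by rinsing in cold 80 mM PIPES (pH 6.9), 2 mM MgCl₂, and 0.5 mM EGTA.
5. **Reblock at 37°C for 15 minutes in 10% goat serum with the inhibitors.** Warming may expose sites that buffer alone cannot cover. Rinse briefly to reduce serum carryover.
6. Place the grid on cold tubulin rich in microtubule-associated proteins (for example, 2 mg/mL) with 1 mM GTP and 5% glycerol. Incubate at 37°C, humidified to prevent drying.
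7. Stop at about 5 minutes, before crowding obscures contacts. Fix for 5 minutes in 1% glutaraldehyde at room temperature, rinse, and negatively stain.
8. Verify the block, because its support is mainly qualitative and its mechanism unproven. Count microtubules per random field on sample-free grids given no block, cold blocks only, or all blocks. The first demonstrates polymerization. Unless the last is nearly bare, prolong step 5 and retest. Validate other films separately.
9. Image tubulin alone, since its mesh-like particles can mimic sample, and set a size cutoff from them (initially about 200 nm). Image sample with GTP alone to detect damage.
10. Score against size-matched, identically blocked latex beads to allow for residual background. Report any excess as association, since capture and nucleation look alike here.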